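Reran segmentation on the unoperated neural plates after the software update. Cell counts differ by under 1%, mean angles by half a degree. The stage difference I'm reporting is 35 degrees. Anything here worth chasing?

No. Half a degree is about one seventieth of your 35 degree effect, and a count difference under 1% is what you'd expect from a few borderline cells being split or merged differently.

Use one software version for every stage in the final analysis, record it and the settings in your methods, and carry on with the result.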